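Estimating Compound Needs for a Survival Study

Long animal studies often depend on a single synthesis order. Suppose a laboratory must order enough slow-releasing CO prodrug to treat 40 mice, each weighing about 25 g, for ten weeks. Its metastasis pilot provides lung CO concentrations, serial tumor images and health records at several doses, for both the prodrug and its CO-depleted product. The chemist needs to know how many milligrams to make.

The order is animals × body mass × dose × number of injections, plus an allowance for losses. Dose is the term most likely to be badly wrong.

Taking the first dose that raises lung CO can inflate it severalfold. Untreated organs contain roughly 10 pmol/mg, with enough variation to conceal the transient contribution of an effective regimen. The resulting error wastes material and exposes the animals to unnecessary drug.

Establish the dose from the tumor images. Estimate the difference in log-signal growth rate between each regimen and its depleted control, using generalized estimating equations clustered by mouse. Under a rule fixed before analysis, select the lowest tolerated dose giving a meaningful reduction whose 95% confidence interval excludes zero. Settle frequency through concurrent groups receiving equal weekly totals. An unchanged lung CO concentration disqualifies none of them.

If the choice were 5 mg/kg three times weekly, the requirement would be 40 × 0.025 kg × 5 mg/kg × 30 = 150 mg before losses. Order matching depleted product for the control animals as well.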